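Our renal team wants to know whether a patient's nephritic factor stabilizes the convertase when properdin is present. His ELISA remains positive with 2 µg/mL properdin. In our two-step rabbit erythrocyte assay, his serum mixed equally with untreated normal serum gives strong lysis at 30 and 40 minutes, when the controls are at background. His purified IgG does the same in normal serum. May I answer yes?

Yes, you may. A positive ELISA misleads when an antibody still binds at low properdin concentrations but fails to stabilize the convertase at serum concentrations. Your patient's antibody strongly prolongs activity in untreated serum, which contains properdin, so you have directly observed what the team asked about.

Calculate his lysis ratio against pooled normal serum from the same run, apply your usual healthy donor cutoff, and report a C3 nephritic factor active in the presence of properdin. Whether it also works without properdin is a separate question that this report need not answer.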